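A flat light-scattering trace after thawing can hide near-total protein loss. A freeze-sensitive enzyme in phosphate buffer precipitates almost completely without additive, and hydroxypropyl-β-cyclodextrin (HPCD) at 1 mM flattens its trace while giving little or no protection. Micron-sized aggregates have already formed, dominate the signal and have merely stopped growing. Choose additives and doses by how much protein sediments instead.

Scattering can also misrank additives. HPCD looks far more potent than sorbitol, yet at 50 mM it lets about a third of this enzyme precipitate, while sorbitol prevents the loss. For a similar enzyme, start with 50 mM sorbitol. HPCD needs 75 mM, and trehalose needs 200 mM.

Low doses do help some proteins. Polysorbate 80 at about 0.2–0.8 mM reduces loss of some vaccine proteins, and 0.34 mM HPCD can reduce an antibody's particles and soluble aggregates. This is not a like-for-like comparison with the enzyme, since proteins, formulations and assays differ, and the reason for the contrast is unknown.

Anyone choosing a formulation should freeze a dose series, including no additive and the trace-flattening dose, then thaw and centrifuge. Calculate the precipitated fraction as 1 − A/A₀, where A is supernatant absorbance at 280 nm and A₀ is that of a matched, never-frozen sample.

A workable series starts well below 1 mM and reaches tens or hundreds of millimolar for sugars, polyols and HPCD. Do not apply that high range to polysorbates.

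Scattering remains useful for following aggregate growth. Inspect radii from the first time point for a stationary population near a micron. Do not rely on number-weighted distributions, which small particles dominate even after heavy loss.

Soluble protein is not necessarily native or active, and a benchtop spin can miss small aggregates. Sedimentation velocity reveals size, while calorimetry or circular dichroism reports on folding.

Near-total hidden loss and the high protective doses apply to bovine liver glutamate dehydrogenase at 0.2 mg/mL in 0.1 M sodium phosphate, 10 mM NaCl, pH 7.6, frozen once at −20 °C and assessed by ultracentrifugation. Check before relying on those doses elsewhere. A different enzyme in Hepes can lose about two-fifths behind a nearly flat trace without any additive, and its smaller loss could reflect the protein, the buffer or the concentration. There, 75 mM HPCD reduces loss but enlarges aggregates and slightly lowers the melting temperature, so high doses can carry a cost.

By default, treat recovery as unknown until measured, take the lowest dose that prevents precipitation, and confirm the size and activity of the recovered protein.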